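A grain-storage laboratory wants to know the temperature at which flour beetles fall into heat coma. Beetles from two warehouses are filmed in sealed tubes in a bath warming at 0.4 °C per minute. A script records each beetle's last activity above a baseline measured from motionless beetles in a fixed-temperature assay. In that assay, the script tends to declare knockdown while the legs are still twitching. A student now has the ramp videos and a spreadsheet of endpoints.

Question 1. Why must the student first score some ramp videos by eye?

Answer. The direction of error has to be established for each assay type. Missed twitches make the fixed-temperature times early, but a single bubble or flicker after coma can make a ramp endpoint late. The student should calculate script minus observer values for both warehouses, then test for a method effect and a method-by-warehouse interaction.

Question 2. Before that check, which bias is likelier, and how much could it matter?

Answer. Overestimation is likelier, probably because prolonged warming creates noise that the borrowed baseline does not cover. Temperature error equals ramp rate times timing error, so a detection five minutes late adds 2 °C. Support for this direction is narrow, and it justifies no fixed deduction.

Question 3. How can the scoring be improved?

Answer. Record dead beetles throughout a ramp and use their maximum 15-second activity sum as the baseline. Subtract it from equally binned live data, setting negatives to zero. Then plot activity against temperature and inspect the footage behind isolated late signals.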